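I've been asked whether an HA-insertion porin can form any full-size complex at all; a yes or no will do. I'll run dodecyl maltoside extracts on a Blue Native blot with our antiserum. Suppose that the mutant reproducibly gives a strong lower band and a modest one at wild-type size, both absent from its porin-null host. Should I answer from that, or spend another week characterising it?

I'm using antibody binding across assembly states, and covered sites make things look rarer than they are. Astrocytes in fixed brain can look almost devoid of a GFP that they express, probably for that reason. With tagged porins, antiserum and anti-tag antibody can each miss the large complex, so claiming failed assembly would take both probes and a test of function.

But I'd be claiming presence. Masking can weaken a band and cannot create one, and the null shows that this one is specific. Any hidden complex would only strengthen my yes.

I'll answer from the antiserum blot and skip the extra week, reporting that some full-size complex forms, without turning intensities into an assembled fraction.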